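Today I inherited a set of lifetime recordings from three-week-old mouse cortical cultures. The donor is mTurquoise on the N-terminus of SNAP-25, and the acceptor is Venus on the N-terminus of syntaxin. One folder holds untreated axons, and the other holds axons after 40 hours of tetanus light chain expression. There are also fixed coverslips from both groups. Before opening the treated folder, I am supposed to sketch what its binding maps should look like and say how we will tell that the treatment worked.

My first impulse is to draw a blank axon, since no stable ternary complex forms without VAMP2. But the measurement only asks whether SNAP-25 is near syntaxin, and both are intact. Forty hours should clear the cis complexes left by fusion, which supply the shaft signal and a similar amount in boutons. The extra association in boutons should survive. A blank sketch would be wrong there by ten points or more.

To put a number on it, I will work through these steps.

1. I will fit each decay with two exponentials, at about 0.5 and 3.5 ns. If the fit ignores incomplete decay, each amplitude gets multiplied by 1 − exp(−T/τ), where T is the time between pulses and τ is its lifetime. A1 is then fast divided by fast plus slow.
2. I will calibrate acceptor expression by immunostaining and compare cells near the endogenous level, because A1 climbs roughly linearly with acceptor.
3. I will calculate A1(bouton) − A1(adjacent shaft) for every untreated bouton. The reference must lack docked vesicles, and cis complexes must have equilibrated along the axon.
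4. I will ask for untreated cultures with C-terminally tagged syntaxin and VAMP2. That cis-only signal should be even across compartments, and total minus cis should roughly reproduce my difference.
5. I will draw treated boutons at that difference, probably a little over 10%, on shafts near background.
6. I will judge the treatment by loss of VAMP2 staining and of shaft FRET. A syntaxin/syntaxin control should show negligible binding if crowding is unimportant.

So my sketch shows distinct hotspots along a faded axon. The caption will say that they do not indicate release readiness and cannot serve as zero binding. I will call them probable binary complexes promoted by the active zone, since that is an inference and tethering could contribute. The treated folder will give our actual percentage.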